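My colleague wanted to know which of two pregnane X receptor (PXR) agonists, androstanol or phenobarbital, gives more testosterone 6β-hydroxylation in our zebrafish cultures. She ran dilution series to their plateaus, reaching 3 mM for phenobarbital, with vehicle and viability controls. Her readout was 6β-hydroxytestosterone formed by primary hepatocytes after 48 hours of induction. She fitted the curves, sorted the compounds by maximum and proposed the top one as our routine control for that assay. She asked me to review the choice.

Sorting by maximum causes trouble when the maxima come from a PXR reporter and are used to predict enzyme activity in hepatocytes. Androstanol can lead in a reporter yet give only about half the activity of phenobarbital in liver cells, possibly because they clear steroids. Her curves came from the hepatocytes themselves, with the very reaction she intends to use. Any difference in how those cells handle the compounds is already included, so her ranking is the right basis for the choice.

The work can be signed off in the ordinary way.

1. Keep the concentration ranges. Both curves reach plateaus, and phenobarbital was taken into the millimolar range that it needs. File the viability readings alongside them.

2. Keep the 48-hour exposure, which is the usual starting point and matches the intended assay.

3. Express activity as picomoles of 6β-hydroxytestosterone per minute per milligram of protein. Leave other testosterone products out of the total, since they need not respond.

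4. Record the fit as activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration, EC50 is the half-maximal concentration and n is the Hill slope. Report the maximum and EC50 separately, each with its uncertainty, because one describes how much activity is available and the other describes the dose needed.

5. Adopt the compound with the higher maximum, at a plateau concentration that leaves the cells healthy.

6. Run it beside vehicle wells with every new preparation, because absolute rates vary between isolations.

Her conclusion should be labeled as applying to testosterone 6β-hydroxylation in these cultures, since another substrate could give another order. She makes no claim about mechanism, so the decision needs neither a depletion experiment nor further receptor work. I approved the choice as proposed.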